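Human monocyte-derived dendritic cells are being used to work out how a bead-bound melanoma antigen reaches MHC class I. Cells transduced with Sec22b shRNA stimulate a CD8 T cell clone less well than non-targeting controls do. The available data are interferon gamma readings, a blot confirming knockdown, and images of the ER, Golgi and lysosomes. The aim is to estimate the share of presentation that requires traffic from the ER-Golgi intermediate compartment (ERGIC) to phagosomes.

Begin with what generates the T cell signal. It depends on ER-derived machinery, on antigen surviving in the phagosome, and on peptide trimming. Insulin-regulated aminopeptidase (IRAP) affects the last two, since it trims peptides and its storage endosomes delay phagosome maturation.

The lost signal therefore measures ER delivery only if the knockdown spares those endosomes. Yet Sec22b shRNA can almost abolish them while ER and lysosome stains stay normal. That evidence comes from one hairpin in mouse cells, without rescue, so human cells need their own test.

The test follows from the unevenness of knockdown, which gives each cell its own dose.

1. Co-stain Sec22b with IRAP and with syntaxin 6, a second marker of the compartment. Include GM130 for the Golgi, TAP1 as a stable control and, if possible, EEA1 for ordinary early endosomes.
2. Intensities must be comparable, so collect unsaturated confocal stacks of ten or more planes with the same settings throughout.
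3. Plot each marker's mean intensity against Sec22b per cell. This is the decisive step. Selective loss predicts strong positive correlations for IRAP and syntaxin 6, a weak one for EEA1 and none for TAP1. GM130 may correlate negatively.
4. Syntaxin 6 signal combines endosomal and trans-Golgi pools. On sum projections, calculate R = (integrated density outside the Golgi / outside area) / (integrated density inside / inside area). A changed R indicates altered distribution, whereas dimmer staining at constant R indicates overall loss.
5. Endosome loss predicts faster maturation. If you find depletion, pulse with ovalbumin beads for 20 minutes, chase for zero or 40 minutes, and analyze isolated phagosomes by flow cytometry for earlier LAMP1 and Rab7 and faster ovalbumin loss. Measure ER delivery separately with phagosomal calnexin. Ideally include IRAP-knockout cells, because inhibitors do not reproduce the maturation change.
6. Confirm that shRNA-resistant Sec22b restores endosomes and presentation.

Normal IRAP and syntaxin 6 make this confounder unlikely. Depletion does not prove causation, but means the ER's share may be overstated by an unknown amount.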